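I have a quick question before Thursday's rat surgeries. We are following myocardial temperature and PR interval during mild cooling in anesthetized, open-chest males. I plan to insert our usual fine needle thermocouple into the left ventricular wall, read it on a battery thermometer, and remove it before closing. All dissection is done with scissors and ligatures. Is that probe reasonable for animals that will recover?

Insert your usual probe shallowly, away from coronary branches, then ease it out and check that the site is dry before closing.

Needles become stuck and cause lethal tears when they carry electrosurgical current, as in AV node ablation. For that job, one rests a rounded 0.8 mm tip between the fat pad and aorta, though labs report varying success and you would need to test it yourself. Your thermocouple only senses temperature, and no generator is involved, so tissue will not coagulate onto it. Gentle swab pressure should control any oozing.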